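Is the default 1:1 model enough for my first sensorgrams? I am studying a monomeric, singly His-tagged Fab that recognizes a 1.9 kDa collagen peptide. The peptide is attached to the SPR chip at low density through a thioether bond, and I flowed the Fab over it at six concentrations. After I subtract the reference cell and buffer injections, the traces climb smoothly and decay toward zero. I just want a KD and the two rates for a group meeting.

Accepted answer: Yes, go ahead with the default global fit.

With a His-tagged Fab and a small peptide, it is worth asking which partner is on the chip and what keeps it there. Trouble can arise when the Fab is the surface partner, captured through that one tag. Antigen binding may then knock some Fab off, and the missing mass eats into the small peptide signal even after blank subtraction. People who see the resulting downturns have to fit each phase on its own.

In your setup the peptide is covalently anchored and the Fab is in solution. There is no captured Fab layer to lose, and Fab leaving the surface is the very dissociation you want to measure.

Enter the molar Fab concentrations, select all six corrected traces, and fit both phases in full with one ka, one kd and one Rmax. Keep the final baseline at zero and report KD = kd/ka. Look over the residuals as you would for any fit, and mention on your slide that the peptide was immobilized and the Fab was injected.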